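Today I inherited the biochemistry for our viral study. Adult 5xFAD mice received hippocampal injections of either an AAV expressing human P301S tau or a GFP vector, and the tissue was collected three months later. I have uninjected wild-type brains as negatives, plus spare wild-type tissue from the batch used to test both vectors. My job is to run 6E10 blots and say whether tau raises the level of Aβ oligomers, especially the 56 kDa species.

A quick comparison could have me announcing that tau promotes dodecamers when I had only detected the tau we injected. Mutant human tau brain can give a 6E10 band around 55 kDa without any human APP. Neither GFP-injected 5xFAD nor uninjected wild-type would expose that, since both lack human tau.

I therefore need the wild-types given the tau vector, matched for age, region, expression time and extraction. I will load them beside both 5xFAD groups, uninjected wild-type and synthetic Aβ. One duplicate gets secondary alone to check for IgG heavy chain. Another gets a total human tau antibody, because a blank control only counts if it carries at least as much tau as my samples.

If that control shows the band, I will exclude the matching signal from Aβ totals, without subtracting, and try tau versus mock immunodepletion and Aβ42 end-specific detection. The evidence is thin and comes from one transgenic line, with cross-reaction unproven, so these lanes must tell me whether it happens with viral expression.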